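# A synonymous edit that blocks RNA cleavage can create a splice site and give weaker rescue than a deletion

Removing an RNA decay signal with synonymous substitutions can introduce another processing signal. In budding yeast BDF2, a synonymous edit of the hairpin cut by the nuclease Rnt1p leaves no detectable cleavage product, but creates a new 3′ splice site that the cell uses. Cells lacking the paralog BDF1 depend on BDF2, and blocking cleavage rescues their growth in 0.6 M NaCl. The substitution rescues less there than an in-frame deletion of four codons at the hairpin tip. An unchanged protein sequence and a clean cleavage assay therefore do not guarantee that an edit is specific, and the substitution alone may understate how much cleavage matters.

The likely reason is that the new site sends extra transcripts into spliceosome-mediated decay, in which splicing leads to degradation. Disabling the upstream 5′ splice site raises the substitution's rescue to about that of the deletion. However, that change also removes native splicing, so it could close the gap independently, and the deletion might rescue better because it alters the protein's stability or activity.

For BDF2 in 0.6 M NaCl, use the four-codon deletion, which gives substantial rescue. Adding the 5′ splice site mutation to the substitution blocks a second decay route, so it no longer isolates cleavage. In cells lacking BDF1, growth in 1.2 M NaCl needs both routes blocked, whereas disabling the 5′ splice site worsens growth in hydroxyurea.

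For another element, assay the synonymous allele beside a small in-frame deletion, under conditions where rescue is clear but not saturated. A gap flags an effect specific to one allele, without showing which allele is responsible.

When designing a synonymous allele, inspect the edit and its flanks for new 3′ splice site motifs just after a pyrimidine-rich tract. RT-PCR from upstream of the 5′ splice site to beyond the edit, followed by sequencing, is a workable way to find new junctions.

This behaviour is known for BDF2, whose hairpin lies in an intron that is embedded in the coding sequence and already drives decay. Whether it extends to other edits, genes, organisms or normally inactive splice sites isn't established. A synonymous allele is reasonable to use when it agrees with the deletion, and this splicing route cannot operate without a usable upstream 5′ splice site. By default, when your element lies downstream of one, build the deletion alongside the substitution, and do not take weak rescue by the substitution as evidence that the pathway is unimportant.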